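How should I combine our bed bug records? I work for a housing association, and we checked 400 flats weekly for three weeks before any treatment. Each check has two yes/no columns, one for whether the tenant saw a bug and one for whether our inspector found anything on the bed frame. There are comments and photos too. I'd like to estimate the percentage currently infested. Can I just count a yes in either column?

That would count empty flats too, because tenants mistake beetles for bugs and shed skins outlast infestations. Even "I saw one" isn't proof.

Use the comments to grade each yes. A verified live bug is unambiguous, whoever found it, while unverified sightings, skins and spots are ambiguous. Split both columns by grade, then fit an occupancy model, y ~ Bernoulli(z·p + (1−z)·f), where z means currently infested. Give each column its own true detection probability p and false detection probability f, fixing f at zero for the unambiguous columns. Those confirmed flats let the model tell the rates apart.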